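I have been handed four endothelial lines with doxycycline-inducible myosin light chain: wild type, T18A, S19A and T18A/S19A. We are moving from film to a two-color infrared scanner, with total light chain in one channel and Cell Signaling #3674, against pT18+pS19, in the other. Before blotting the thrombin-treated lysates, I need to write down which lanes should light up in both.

Normally I would follow the label and predict wild type alone, but this antibody also binds blotted S19A carrying only the T18 phosphate. I should therefore expect both colors for wild type and S19A, and only total protein for T18A and T18A/S19A. The S19A intensity is uncertain, since the evidence comes from one cell type. Native lysates and immunofluorescence can make the antibody look strictly di-phospho-specific, so each mutant and assay needs its own check. I will rerun these lysates on Phos-tag gels, where the S19A signal should sit at the one-phosphate position.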